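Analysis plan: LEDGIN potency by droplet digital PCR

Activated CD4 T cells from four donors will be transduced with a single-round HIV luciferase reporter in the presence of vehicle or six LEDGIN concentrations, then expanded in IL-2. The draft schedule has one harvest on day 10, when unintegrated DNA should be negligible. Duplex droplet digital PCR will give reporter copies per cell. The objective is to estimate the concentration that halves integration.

The primary endpoint will move to day 3. Cells expressing the reporter appear to be outgrown, so vehicle cultures lose proviruses while drug-silenced proviruses persist. Droplets would count the day 10 survivors accurately, yet the dose-response could be flat or inverted.

1. We will measure integrated copies per cell, I, on days 3 and 7 by nested Alu-LTR qPCR normalized to a single-copy gene. The droplet assay would include unintegrated DNA on day 3.
2. Potency will be fitted to I(dose, day 3)/I(vehicle, day 3) within each donor. Vehicle-normalized day 3 luciferase per unit protein, divided by this ratio, will estimate relative expression per provirus.
3. Retention will be R = I(day 7)/I(day 3). If R(dose)/R(vehicle) rises with dose, droplet counts will be reported as persisting proviruses. Similar retention across doses would support a late harvest.
4. Raltegravir at matched IC50 multiples will represent reduced integration alone, although high doses can also leave quiet, stable proviruses.

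Outgrowth is an inference from few donors, so we will add days 2 and 4 to check whether selection starts earlier.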